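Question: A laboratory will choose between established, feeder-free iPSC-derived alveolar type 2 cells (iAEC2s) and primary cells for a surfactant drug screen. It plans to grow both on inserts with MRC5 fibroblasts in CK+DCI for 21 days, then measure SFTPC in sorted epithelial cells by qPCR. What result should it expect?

Model answer: Two different candidates are being judged under conditions developed for one, which tends to undersell the other. Similarly, a bacterial mutant can seem to lack indole's protection against an antibiotic merely because it was tested at the dose that suits its parent.

The conditions here favour primary cells. Expect iAEC2s to show less SFTPC than they can sustain, because MRC5 cells reduce it within a week and push a subset into a KRT17-positive transitional state. Primary cells might lead anyway, but the gap would be inflated, and a usable model could be rejected.

The laboratory should assess iAEC2s feeder-free, retaining fibroblasts for the primary cells. It should plate primary cells about 21 days and iAEC2s about 7 days before one harvest, so that they are compared at similar confluence.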